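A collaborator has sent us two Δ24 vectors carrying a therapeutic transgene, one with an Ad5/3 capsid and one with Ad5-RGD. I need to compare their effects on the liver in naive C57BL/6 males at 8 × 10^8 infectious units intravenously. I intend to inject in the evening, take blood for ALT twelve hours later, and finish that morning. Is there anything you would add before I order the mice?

Keep your morning sample, but hold the animals and bleed them again at 48–72 hours, with a vehicle group at both times. At twelve hours you mainly see the response to incoming capsids, which tracks Kupffer cell death. Harm associated with viral genes being expressed in the liver develops afterwards and can become bad enough to require euthanasia. Moving your only bleed later would also fail, as the first rise can vanish by then.

Although certain Δ24 vectors spare BALB/c mice the late phase, you cannot assume that here. C57BL/6 Kupffer cells capture less virus, your transgene could contribute toxicity, and results conflict between groups. Check with a preliminary vehicle-controlled series at 6, 12, 24, 48 and 72 hours.

Add AST and LDH, which may separate capsids when ALT does not, and ask your collaborator for particle titres. Decide on humane endpoints now, stay with the cages for the first half hour, and track weight and behaviour for three days. Analyse each collection by one-way ANOVA with Tukey's comparisons, and judge tolerability from both together.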